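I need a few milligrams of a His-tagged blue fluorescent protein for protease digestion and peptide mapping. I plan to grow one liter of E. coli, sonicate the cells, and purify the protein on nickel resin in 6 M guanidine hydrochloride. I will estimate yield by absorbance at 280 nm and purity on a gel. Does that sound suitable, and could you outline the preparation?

Go ahead and sonicate. Your 6 M guanidine dissolves aggregates however the cells are broken, so you can recover the protein whether or not it was soluble inside them.

The lysis method matters when a supernatant is used to judge solubility. Fluorescent proteins can be bright but largely insoluble in E. coli, and bench experience is that sonication can make them seem soluble. Because results differ among labs, someone asking that question should compare split cultures with and without sonication, screen provisionally with B-PER detergent, and confirm finalists by size-exclusion chromatography. Your denaturing preparation needs none of that.

1. Harvest the cells, and resuspend them at about 5 mL per gram in 6 M guanidine hydrochloride, 100 mM sodium phosphate and 10 mM Tris, pH 8.0.
2. Sonicate in short bursts, cooling between them, until the lysate is no longer viscous.
3. Mix for about an hour at room temperature so that the aggregates dissolve. Do this before any clearing spin, to avoid discarding your protein.
4. Centrifuge at 20,000 × g for 20 minutes, and keep the supernatant.
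5. Mix it for 30 to 60 minutes with nickel resin equilibrated in the same buffer, and pour the slurry into a column.
6. Wash with that buffer containing 10 to 20 mM imidazole, and elute with 250 mM imidazole, keeping the guanidine and pH constant.
7. Measure absorbance at 280 nm against elution buffer. Don't follow the purification by fluorescence, since unfolded protein loses it.
8. Remove guanidine from gel samples, for example by ethanol precipitation, because it precipitates with SDS. Check purity by SDS-PAGE.

Pool the cleanest fractions, dilute or exchange them into a buffer that your protease tolerates, and proceed with the digest.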